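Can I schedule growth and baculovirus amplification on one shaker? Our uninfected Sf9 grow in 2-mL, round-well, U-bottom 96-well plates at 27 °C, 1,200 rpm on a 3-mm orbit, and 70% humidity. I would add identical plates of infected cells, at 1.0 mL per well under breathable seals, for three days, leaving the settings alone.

Best answer: You would be borrowing a mixing speed from small cells for cells that will get bigger. Larger particles sink faster, which matters if the borrowed speed is only just sufficient. In these plates, 800-1,000 rpm can suit healthy Sf9 while letting swollen, infected ones settle, making amplification erratic.

That problem needs a speed below what the enlarged cells require, however, and yours is already 1,200 rpm. With your orbit, well shape and volume, that setting supports both growth and amplification.

So book the one shaker and run the plates side by side. Keep it at 1,200 rpm throughout, and harvest the virus after three days as planned.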